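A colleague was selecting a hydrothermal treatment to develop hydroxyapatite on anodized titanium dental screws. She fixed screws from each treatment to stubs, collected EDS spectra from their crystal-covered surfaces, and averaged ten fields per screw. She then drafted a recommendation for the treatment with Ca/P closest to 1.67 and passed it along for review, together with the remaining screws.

Signing this off now could promote a treatment that makes little hydroxyapatite and reject one that makes plenty. Spectra from a rough exterior can give ratios up to about 0.5 higher than sections do. A calcium-poor layer may then look ideal while real apatite looks too rich in calcium. Averaging ten fields does not remove that bias, and it varies between coatings.

The recommendation should rest on polished cross-sections, which present a flat face and separate the layers. She should obtain diffraction patterns first, then cut perpendicular to the coating, mount in conductive resin, polish, and verify that the crystals survived. Each treatment needs at least three separate line scans at 12 kV, running outward from the metal. Within the final 2 µm of coating, excluding voids, resin and titania-rich material, she should divide mean calcium atomic percent by mean phosphorus atomic percent.

The revision should give means and spreads alongside her original readings, because polishing may wash out soluble calcium. Sections are only lightly validated, so diffraction should support her final choice.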